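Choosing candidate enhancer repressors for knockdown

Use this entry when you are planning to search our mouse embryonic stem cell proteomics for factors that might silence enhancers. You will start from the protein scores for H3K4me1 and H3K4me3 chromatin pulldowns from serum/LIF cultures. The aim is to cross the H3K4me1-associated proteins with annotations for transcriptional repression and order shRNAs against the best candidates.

1. Flag Polycomb subunits before ranking. PRC2 binds promoters in these cells but scores slightly higher with H3K4me1, so it can pass for an enhancer repressor.
2. Compute every candidate's H3K4me3/H3K4me1 ratio and hold near ties as ambiguous. A bare label hides how narrowly it was won.
3. Count each complex once, because its subunits are not independent evidence.
4. Look up flagged and ambiguous candidates in ChIP-seq, which shows where they bind.
5. Order shRNAs for non-Polycomb candidates that clearly favour H3K4me1, and for others only when ChIP-seq supports enhancer binding.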